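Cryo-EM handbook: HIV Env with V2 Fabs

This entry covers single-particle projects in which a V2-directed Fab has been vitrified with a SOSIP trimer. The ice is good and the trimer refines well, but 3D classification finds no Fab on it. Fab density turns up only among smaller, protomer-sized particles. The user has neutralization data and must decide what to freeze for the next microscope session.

Freeze an N156Q version of the stabilized trimer if losing the N156 glycan improves neutralization. The Fab may need occluded-open Env, whose protomers swing outward without separating. Bound protomers do not prove destruction, and more movies of closed trimers will not uncover a blocked epitope.

1. Consult the neutralization data first, because canonical apex broadly neutralizing antibodies usually need N156 and should not benefit.
2. Introduce N156Q, keeping the stabilizing mutations and N160. This loosens the apex while preserving assembly and a glycan the Fab may need.
3. Measure PGT145 binding before using that column, because some N156 mutants bind it poorly. If binding is weak, consider 2G12 affinity, provided your Env binds it. Follow either with size exclusion.
4. Verify intact trimers by negative stain before adding Fab, since N156 changes can increase non-native particles.
5. Screen mutant plus Fab against parent plus Fab to test the glycan's contribution. Image the mutant alone to detect spontaneous opening.
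6. Change Env background and repeat the checks if complexes remain absent. Support comes from only a few macaque Fabs at low resolution, and strain may also matter.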